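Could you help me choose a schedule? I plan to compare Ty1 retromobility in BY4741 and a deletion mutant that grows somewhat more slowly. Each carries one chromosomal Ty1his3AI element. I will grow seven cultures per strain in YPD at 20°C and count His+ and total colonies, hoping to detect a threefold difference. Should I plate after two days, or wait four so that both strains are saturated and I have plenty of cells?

Plate the parent at about two days, in mid-exponential phase, and plate the mutant when it reaches the same density.

Waiting would be harmless if the His+ fraction were a running total of past events, but you can't assume that it is. In your background, the apparent rate can be roughly sixfold lower in early stationary phase than in mid-exponential phase, which exceeds the difference you hope to detect. Your two strains need not drop equally. The cause isn't established. Cells in which Ty1 has moved may fall behind, or some colonies may come from unfinished insertions that are lost when Ty1 is inhibited.

1. Start every culture at 5,000 cells/mL in YPD at 20°C. Use larger volumes than you would for a saturated harvest, since you will have fewer cells per mL.
2. Follow the cell counts, and choose one harvest density at which both strains are in mid-exponential growth.
3. Harvest each culture at that density. Giving the mutant extra time matches the doublings approximately.
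4. Immediately plate a dilution on YPD, and spread a concentrated, measured volume on medium lacking histidine.
5. Divide His+ cells per mL by viable cells per mL for each culture. If you convert the counts to rates, use the same estimator for both strains.
6. Report the harvest phase and the doublings, calculated as log2(harvest density ÷ starting density).

If a culture overshoots, don't try to rescue it with a night in fresh medium at 30°C. That treatment can substantially lower the His+ fraction of density-fractionated stationary cells, so it is a risk for your whole cultures too.

The earlier harvest gives higher values, although it isn't known whether they are closer to the true insertion rate. Report them as apparent rates, and restart any culture that misses the harvest window.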